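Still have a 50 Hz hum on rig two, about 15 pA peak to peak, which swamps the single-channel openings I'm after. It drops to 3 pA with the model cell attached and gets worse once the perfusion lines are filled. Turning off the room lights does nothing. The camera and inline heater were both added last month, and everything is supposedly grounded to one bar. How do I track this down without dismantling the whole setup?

Your perfusion lines are probably carrying hum into the bath, with the new inline heater as the likeliest source or ground loop. The model cell bypasses that route, and filling the lines completes it.

Put a pipette in the bath, ideally sealed against Sylgard, and watch the 50 Hz peak as you make one change at a time:

- Unplug the heater from the mains, then disconnect its ground and bath thermistor, since switching off leaves loops intact. If that helps, keep its power supply outside the cage and give its shield a single ground connection.
- Unplug the camera, including its data cable, which can ground the microscope through the computer. If responsible, insulate it from the microscope or leave it disconnected while recording.
- Interrupt the inflow, then the suction. If either matters, add a drip chamber or air break, shorten the tubing and bring the reservoirs inside the cage.
- Rechloride or replace the bath electrode, and clean up salt creep around the chamber. The bath should be grounded only through the headstage.

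Even 3 pA is too much for most single channels, so repeat the unplugging with the model cell. Check for duplicate paths to the ground bar, but never remove a mains safety earth.

If you need data meanwhile, record at room temperature in a shallow, static bath with the lines removed.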